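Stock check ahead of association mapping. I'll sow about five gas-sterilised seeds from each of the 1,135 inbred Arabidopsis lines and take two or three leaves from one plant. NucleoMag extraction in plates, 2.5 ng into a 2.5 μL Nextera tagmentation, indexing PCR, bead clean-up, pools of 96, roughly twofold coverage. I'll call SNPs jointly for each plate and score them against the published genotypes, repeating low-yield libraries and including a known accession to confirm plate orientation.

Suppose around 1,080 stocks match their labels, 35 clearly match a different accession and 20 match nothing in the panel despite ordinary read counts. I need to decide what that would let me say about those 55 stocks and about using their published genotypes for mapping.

The plants sampled from those 55 stocks, about 5%, don't match their labels, so I shouldn't map with those labels' published genotypes. The 35 suggest swaps or seed mix-ups. The 20 remain unidentified, possibly outcrossed or absent from the panel.

Trace stray DNA wouldn't erase a match against 2.5 ng of template scored across many thousands of SNPs. That would take substantial mixing with another Arabidopsis sample, which about 1,115 clean matches argue against as a general problem, though individual wells could be affected.

I'll map with the 1,080. Since each call rests on one plant, I'll genotype fresh plants before relabelling or replacing the other stocks.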